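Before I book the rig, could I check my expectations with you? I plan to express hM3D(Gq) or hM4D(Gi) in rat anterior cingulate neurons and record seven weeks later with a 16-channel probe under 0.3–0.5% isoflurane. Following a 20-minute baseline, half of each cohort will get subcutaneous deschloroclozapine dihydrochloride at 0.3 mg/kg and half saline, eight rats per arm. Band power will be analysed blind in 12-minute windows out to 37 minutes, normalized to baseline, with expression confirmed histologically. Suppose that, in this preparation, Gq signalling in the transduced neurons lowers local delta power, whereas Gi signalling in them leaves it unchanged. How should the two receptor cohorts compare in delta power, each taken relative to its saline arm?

Consider what a transduced neuron experiences. For seven weeks it carries a receptor that barely responds to acetylcholine. It then goes through induction, probe insertion and a drop to light isoflurane, so its baseline may still be drifting. At 0.3–0.5%, isoflurane alone is only sedating, and the injection could rouse the rat and reduce delta. However, the saline animals share the drift and the needle, and a brief arousal should affect mainly the first window. Do settle the anaesthetic and analgesic cover beforehand, since sustained waking could leave little delta to suppress.

Deschloroclozapine should reach the neuron within roughly five to ten minutes and keep its receptors substantially occupied well beyond 37 minutes. Desensitization would have to be almost complete within that time to erase the effect, whereas responses through these receptors generally last an hour or more. The cell should therefore still be signalling when you measure it.

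The drug also reaches native receptors, which saline cannot control for. Your dose is generous, but deschloroclozapine is selective enough that a delta shift rivalling direct Gq activation is unlikely. Any such shift should also appear in both cohorts.

On your supposition, expect delta power to fall relative to saline in the hM3D(Gq) cohort and to track saline in the hM4D(Gi) cohort. The Gq effect will probably be partial in the first window and clearer from about 12 to 37 minutes. Test the difference directly as a receptor-by-treatment interaction.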